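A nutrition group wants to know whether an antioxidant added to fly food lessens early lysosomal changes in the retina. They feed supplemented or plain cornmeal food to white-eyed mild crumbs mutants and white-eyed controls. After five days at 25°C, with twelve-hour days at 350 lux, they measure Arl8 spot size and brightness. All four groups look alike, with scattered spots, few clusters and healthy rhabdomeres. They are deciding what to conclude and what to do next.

Question 1. Does this show that the supplement is ineffective?

No. Untreated mutants show no defect for it to correct. The phenotype requires light, and the controls lack their normal Arl8 rows near the rhabdomere bases. Together with the scarcity of clusters, that points to underexposure.

Question 2. How should the group repeat the work?

They should raise daytime brightness to 2,100–2,500 lux at the vials, retaining twelve dark hours and food containing carotenoids. This leaves the mutant retina intact for ten days. On day five, they should dissect about six hours after lights-on. Since the intensity threshold is unknown, they must confirm control rows, intact rhabdomeres, and larger, brighter spots in untreated mutants before judging the supplement. Removing the nights would make controls cluster and erase the contrast.

Question 3. Can they reuse those settings for another retinal mutant?

They must first pilot brightness and duration, checking rhabdomeres with phalloidin. Certain mutants suffer damage within ten days at 1,200–2,000 lux even with dark nights, and some other endolysosomal defects need only room light.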